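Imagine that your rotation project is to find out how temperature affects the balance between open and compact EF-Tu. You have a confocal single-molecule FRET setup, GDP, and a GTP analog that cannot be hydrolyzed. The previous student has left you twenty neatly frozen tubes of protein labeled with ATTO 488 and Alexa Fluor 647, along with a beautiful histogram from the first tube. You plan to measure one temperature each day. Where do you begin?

Label some fresh protein and measure it without ever freezing it. Keep it cold and dark, and regard those twenty tubes as backups.

Why go to that trouble? Thawed, labeled EF-Tu sometimes contains a population at efficiencies of 0.9 to 1, even if it was flash-frozen in 25% glycerol. Your real compact state may sit around 0.8, so the two can blend. Suppose a fifth of the molecules are artifactual and a quarter of the rest are compact. You would report 0.20 + 0.80 × 0.25, or 40%, instead of 25%. With a different tube each day, you might blame temperature.

We don't know why or how often this happens, and that beautiful histogram vouches for only one tube. So record fresh references with both nucleotides, after two hours of equilibration at 37 °C. Then check each day's sample with GDP, always at the same reference temperature. Count the doubly labeled molecules above 0.9. If their share has risen by more than your fresh replicates vary, label again.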